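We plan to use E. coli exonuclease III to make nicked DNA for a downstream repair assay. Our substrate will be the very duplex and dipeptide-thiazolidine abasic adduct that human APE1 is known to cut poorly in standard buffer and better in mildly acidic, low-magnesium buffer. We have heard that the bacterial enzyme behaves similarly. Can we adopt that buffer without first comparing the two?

Yes. Exonuclease III shares APE1's buffer preference on this adduct, and the rest of the procedure follows from how product accumulates.

The amount cut depends first on whether the buffer permits incision. For APE1, 10 mM MgCl2 all but stops the reaction, whereas pH 7.5 merely weakens it. Use 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA at 30°C. Free magnesium is roughly the amount added minus any EDTA, so allow for what your stocks bring in.

Yield next depends on enzyme and time. Once enzyme is saturating, only waiting adds product. APE1's plateau of 10–20 nM on 6 nM duplex belongs to APE1, so titrate exonuclease III, then sample over 5–40 minutes.

Finally, substrate loss is the sum of adduct incision, AP cleavage and exonuclease digestion. A 3′ label helps separate these, since true incision leaves a peptide-bearing fragment that runs behind the AP product.

Adopt the low-magnesium buffer now, and choose the incubation that gives the most of that fragment.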